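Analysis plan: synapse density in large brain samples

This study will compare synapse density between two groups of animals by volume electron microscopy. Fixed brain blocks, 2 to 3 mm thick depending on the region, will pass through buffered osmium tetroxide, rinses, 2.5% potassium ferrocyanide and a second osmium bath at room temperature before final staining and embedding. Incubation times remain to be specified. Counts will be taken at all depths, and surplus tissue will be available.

These blocks are thicker than about 1 mm and meet ferrocyanide as a separate step, so that step requires its own timing. It depletes osmium from the exterior toward the interior, increasingly with time, and very long exposure can cause disintegration. Minimizing it is also unsatisfactory. At 2 mm, 90 minutes can leave gradients, while 17–22 hours followed by further osmium can produce even, high contrast. Poor timing could thus make synapses easier to recognize at some depths than at others.

**Protocol selection.** Wherever a validated protocol matches the tissue and block size, it will be adopted in its entirety. Remaining sizes will go through the following procedure.

1. The first osmium time will be estimated from a working smaller-block schedule as t₂ ≈ t₁(x₂/x₁)², where t is time and x is penetration depth. This estimate will not be used to set ferrocyanide time.
2. Surplus blocks of the intended size will be allocated to 1.5, 6, 12, 18 or 24 hours of ferrocyanide. The onset of damage has not been pinned down, so no 12-hour ceiling will be imposed.
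3. Every block will be processed to completion with all other steps held constant. Metal loss at an intermediate stage will not be grounds for rejection, since it does not by itself imply poor final contrast.
4. Edge and core will be imaged under the same electron microscope settings and rated for membrane contrast and integrity.
5. For an understained core, we will verify osmium penetration and try more time in ferrocyanide. For a pale or damaged edge, we will examine the second osmium step and try less.

**Decision rule.** A duration will be accepted only if synapses are clearly identifiable in both regions. If none qualifies, the protocol will be replaced. If the procedure cannot be carried out, samples will be cut to a size with a validated protocol and processed exactly as it directs. The selected schedule will be applied to both groups before counting begins.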